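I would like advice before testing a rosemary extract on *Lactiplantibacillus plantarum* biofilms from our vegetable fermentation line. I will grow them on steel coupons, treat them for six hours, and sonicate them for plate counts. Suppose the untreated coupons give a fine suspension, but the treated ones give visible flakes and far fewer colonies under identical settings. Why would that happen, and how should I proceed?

Flakes made of cells would mean that your routine disperses the treated biofilms less completely. Treatments can change cohesion, so settings that suit untreated coupons need not suit treated ones. Because a whole flake yields just one colony, your lower counts would not establish killing.

I could not tell you the mechanism in your organism. Toughening of this kind is known in sucrose-grown biofilms of an engineered *Streptococcus mutans* strain given caffeine or xylitol. There it is a regulated response that requires *irvA* and a cleavable IrvR regulator. The likely explanation is that extra GbpC, a surface lectin, ties cells to existing glucans, although the pathway might instead add new matrix. None of that can be assumed for *L. plantarum* and rosemary, and you can proceed without knowing the cause.

Start by putting about three coupons per group through your current settings. Use a microscope to confirm that the flakes contain cells, compare clumping between the suspensions, and look for biofilm left on the steel.

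If the treated group does disperse poorly, the first thing to try is more sonication. Add it in short, equal steps with the samples kept cold. At every step, image and plate both groups, and recheck the coupons for residue. This remedy is unproven for your system, and it can damage cells. Counts that climb as the flakes shrink point to living cells being freed, whereas a decline in the dispersed controls warns that you have gone too far.

Then choose the shortest routine that disperses the treated biofilms without lowering viability, and repeat the experiment with that routine on every coupon, controls included. If the flakes outlast what the cells can tolerate, drop plate counts for this comparison and use an intact-biofilm readout such as confocal imaging.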